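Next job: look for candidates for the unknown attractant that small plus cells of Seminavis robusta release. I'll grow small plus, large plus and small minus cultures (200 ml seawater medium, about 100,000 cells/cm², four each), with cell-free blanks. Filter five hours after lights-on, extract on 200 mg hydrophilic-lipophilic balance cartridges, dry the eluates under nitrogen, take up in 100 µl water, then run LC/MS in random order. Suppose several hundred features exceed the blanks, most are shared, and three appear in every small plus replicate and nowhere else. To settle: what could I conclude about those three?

An LC/MS feature records an ion from something that survived extraction and ionised. It carries no information about biological activity. The blanks exclude medium and cartridge contaminants, while the large plus and small minus cultures exclude products of size or mating type alone. Presence in every small plus replicate and nowhere else is therefore a useful filter.

The cartridge could miss the signal, since a very polar compound might pass through and a volatile or fragile one might disappear during drying. This sorbent retains a broad range of compounds under mild conditions, however, and detection needs only partial recovery. Near-total loss is possible but is not the likeliest outcome. It would make the list incomplete without undermining the pattern of the three features detected.

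The features could also be unrelated to signalling. Even if no pheromone were present, small plus cells or their associated bacteria might release a few distinctive metabolites and give the same result. This limits the claim to candidacy, which is all the screen seeks. The three might also be adducts, fragments or charge states of one molecule, which retention times and mass differences would reveal.

The activity being sought needs some care. In this species, the established attractant is diproline, released by minus cells, while the known plus signal induces its production and arrests the cell cycle. A follow-up that tested only attraction could therefore discard a real plus pheromone.

The three features can be taken as good candidates, representing up to three compounds associated specifically with small plus cultures under these conditions. They are not yet shown to be attractants, and the list need not be exhaustive. The next step is to test the whole extract and then the corresponding fractions on small minus cells, measuring diproline induction as well as attraction.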